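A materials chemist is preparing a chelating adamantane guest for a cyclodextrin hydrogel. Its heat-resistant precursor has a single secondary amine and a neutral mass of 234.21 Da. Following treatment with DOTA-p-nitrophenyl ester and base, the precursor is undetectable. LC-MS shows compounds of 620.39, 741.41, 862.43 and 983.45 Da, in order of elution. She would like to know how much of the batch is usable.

Begin with the amide bond. Attaching DOTA adds 386.18 Da, giving 620.39, and leaves three carboxylic acids. Converting any one into a p-nitrophenyl ester would add 121.02 Da. The possible masses are therefore

M = 234.21 + 386.18 + 121.02n, for n = 0, 1, 2 or 3.

This accounts for all four compounds, and the added aromatic groups explain their increasing retention. The ester assignment is presumed, and how the groups get there is unsettled.

Every member already contains the required amide. If their molar amounts are c0 to c3, immediate purification can deliver at most c0. Nitrophenyl esters cleave far more readily than amides, so selective cleavage raises the ceiling to c0 + c1 + c2 + c3. UV areas only approximate this sum, because each nitrophenyl group adds absorbance.

It follows that she should cleave first and separate second. She stirs the mixture at 70 °C for about 3 hours with its base still present, confirms that the three heavier signals have given way to 620.39, and then purifies by HPLC.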